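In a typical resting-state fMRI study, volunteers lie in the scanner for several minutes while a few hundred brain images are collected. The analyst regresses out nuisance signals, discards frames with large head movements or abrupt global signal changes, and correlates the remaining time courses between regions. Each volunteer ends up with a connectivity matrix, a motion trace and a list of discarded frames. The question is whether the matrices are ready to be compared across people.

These matrices come from surviving frames, so mean displacement over those frames omits the worst movements. Someone who lost half a scan can appear still, yet have noisier or biased connectivity. Test three measures: mean displacement, number of frames scrubbed and proportion retained. Within each site, correlate each with every connection across participants, then shuffle the measure between participants to obtain a null distribution. Aim for the observed and null densities to share over 95% of their area, a conventional cutoff. If any measure fails, revisit denoising or exclusions and repeat all three tests.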